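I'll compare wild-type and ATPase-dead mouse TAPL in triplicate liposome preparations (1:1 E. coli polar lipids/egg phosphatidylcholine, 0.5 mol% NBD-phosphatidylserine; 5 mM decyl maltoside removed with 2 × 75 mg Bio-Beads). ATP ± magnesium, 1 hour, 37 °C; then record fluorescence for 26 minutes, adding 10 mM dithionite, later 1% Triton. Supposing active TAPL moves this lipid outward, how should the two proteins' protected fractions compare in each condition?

The protected fraction is the fluorescence surviving dithionite divided by the starting fluorescence, with the post-Triton background subtracted from both. It represents inner-leaflet NBD-phosphatidylserine, roughly half the total without transport. External ATP reaches only transporters with outward-facing nucleotide-binding domains, and outward transport would expose more label to reduction.

A false positive could arise if dithionite entered the vesicles, since the Triton step would still look normal. Residual detergent is the likeliest cause. However, 5 mM decyl maltoside is about 2.4 mg per millilitre, while 150 mg of Bio-Beads can adsorb roughly 10 to 15 mg, which is ample for a millilitre-scale preparation. Dithionite crosses sealed bilayers slowly, and appreciable entry would appear during the recording as a continuing decline after the fast drop.

A leak could also be peculiar to the wild-type preparation, but it would then appear without magnesium. General bilayer damage by magnesium would appear with the mutant. To imitate transport, leakage would have to require both active protein and MgATP, which is unlikely. Similar late slopes would support comparing the plateaus directly.

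Wild-type TAPL with ATP and magnesium should therefore have a lower protected fraction than the ATPase-dead protein. With ATP alone, the two should be about equal, and the mutant should change little with magnesium. The decrease may be only several percentage points, because some vesicles will lack an active, correctly oriented transporter. Comparing each preparation with its own magnesium-free aliquot removes small baseline differences between reconstitutions.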